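Two vesicle samples look alike on a detergent agarose gel, so it is tempting to say that their protein assemblies match. But the gel preserves only detergent-resistant material and separates small species poorly. Cross-linking first can expose large differences. A method that registers only some forms cannot inventory them all.

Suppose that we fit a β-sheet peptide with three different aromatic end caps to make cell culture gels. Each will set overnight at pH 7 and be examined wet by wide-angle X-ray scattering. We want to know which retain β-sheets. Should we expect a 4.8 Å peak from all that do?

Again, a selective readout faces potentially different forms, and may leave some unrecorded.

| Vesicles | Peptide gels |
|---|---|
| Detergent gel | 4.8 Å reflection |
| Large, resistant assemblies | Conventionally packed sheets |
| Overlooked small assemblies | Differently packed sheets |

A cap that changes packing might therefore be blamed for destroying sheets. For these gels that needs checking, and cross-linking is no remedy, because the difficulty lies in diffraction and not in fragility.

Do not count on the peak, since β-sheet fibrils can lack it. One near 6 Å could instead reflect sheet stacking, even below the familiar 8–12 Å. Prepare matched, trifluoroacetate-free gels in D₂O, look for a narrow infrared band near 1620 cm⁻¹, and check for fibrils by cryo-electron microscopy. Finding both would support differently packed β-sheets.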